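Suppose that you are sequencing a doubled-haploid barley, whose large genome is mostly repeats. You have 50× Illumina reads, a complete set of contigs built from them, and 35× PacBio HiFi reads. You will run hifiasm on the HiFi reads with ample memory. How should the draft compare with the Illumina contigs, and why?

Model answer: Duplicated haplotypes are no concern, because the line is homozygous.

A repetitive genome with two read types suggests a method in which one dataset supplies guideposts for joining the other. Guideposts that recur can then bring unrelated pieces together. This probably explains why DBG2OLC, working with shallow, noisy long reads, can give longer and more contiguous drafts once very short contigs and those outside the single-copy depth band are discarded.

Here, though, the long reads are deep and accurate enough to be overlapped directly, and the Illumina contigs guide nothing. There are no anchors to filter. Run hifiasm as planned, with the usual quality checks. Expect a far more contiguous and complete draft, because HiFi reads span or distinguish many repeats that short reads collapse.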